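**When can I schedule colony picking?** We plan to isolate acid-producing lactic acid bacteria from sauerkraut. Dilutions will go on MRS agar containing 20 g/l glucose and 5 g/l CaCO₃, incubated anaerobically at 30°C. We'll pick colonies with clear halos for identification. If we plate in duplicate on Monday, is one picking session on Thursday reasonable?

**Best answer**

Your schedule rests on a single rich medium, and one convenient condition can conceal an activity by omitting its natural cue. A fungal protein that suppresses plant immunity, for example, looks idle unless the immune trigger is present too. Chalk plates have their own version: for unknown reasons, glucose on minimal agar stops many Streptomyces from carbon-poor caves making halos.

For that concern to apply, plentiful sugar would have to work against the activity you want. Lactic acid bacteria make their acid by fermenting sugar, in cabbage as on agar, and that acid dissolves the chalk. Your plate supplies just what they need, which is why this is a standard isolation method.

Three days is normally enough. Plate on Monday and pick well-separated, haloed colonies on Thursday.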